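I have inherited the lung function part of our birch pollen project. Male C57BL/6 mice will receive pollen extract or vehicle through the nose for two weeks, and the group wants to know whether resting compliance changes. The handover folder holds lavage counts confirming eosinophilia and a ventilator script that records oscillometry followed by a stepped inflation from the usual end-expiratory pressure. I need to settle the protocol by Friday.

Both recordings begin with air in the lungs, so a negative answer would leave me unsure. With dust mite, these approaches register deficits of only about 3% and 6%, against roughly 35% starting from airless lungs. Simply raising the peak pressure would not close that gap.

I will therefore finish with a terminal full-range loop as my main endpoint. Each deeply anesthetized mouse gets about five minutes of pure oxygen, then about five of airway occlusion. I will inflate slowly to 40 cmH₂O, note total lung capacity, and withdraw air to −10 cmH₂O. My compliance will be ΔV/ΔP along the linear deflation stretch, around 3–7 cmH₂O, fixed across animals. I must check the instrument's settings, the seals and the completeness of degassing.

I cannot assume those percentages transfer, since they describe female BALB/c mice and I am changing sex, strain and allergen. A pilot within three days of the last exposure will supply my deficit Δ and standard deviation. Then I can request about 16(SD/Δ)² mice per group.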